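When does a low reading just mean an early one? Chemically stimulated horse blood gives a burst of oxidants, measured as light, that peaks near an hour. Several other mammals peak within fifteen minutes, and a recording designed for them makes horses look weak.

Mouse stem-cell models of the blood-brain barrier need about a week to become tight. Tested at two days, when many human models are ready, they look leaky. Neither delay is explained, but both readings use another system's timetable.

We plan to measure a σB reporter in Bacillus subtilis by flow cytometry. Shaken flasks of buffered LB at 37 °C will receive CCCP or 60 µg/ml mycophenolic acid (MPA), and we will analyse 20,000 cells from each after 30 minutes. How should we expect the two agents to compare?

A single early sample confounds speed with strength.

| Sets the timetable | Judged too soon | False verdict |
|---|---|---|
| Other mammals | Horse | Weak |
| Human model | Mouse model | Leaky |
| CCCP | MPA | Poor inducer |

Expect MPA to be underestimated. In a mother machine, this dose reaches half-maximum at about 190 minutes and remains high, while 40 µM CCCP gives a passing response that is half-maximal at about 20. Bulk cultures also respond slowly to MPA, though the exact times may differ.

Sample CCCP every 10 minutes around its peak. Follow MPA for about 10 hours, diluting into matching medium to prevent starvation, and score it where successive readings level off.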